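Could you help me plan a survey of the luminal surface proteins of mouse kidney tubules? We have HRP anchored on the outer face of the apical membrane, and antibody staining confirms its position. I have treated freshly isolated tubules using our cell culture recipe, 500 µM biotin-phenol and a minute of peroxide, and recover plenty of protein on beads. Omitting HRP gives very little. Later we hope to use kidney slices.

First find out where that protein was labelled. In tissue, your recipe can mark matrix micrometres from the enzyme more strongly than the intended surface, despite a clean negative control.

1. Co-stain HRP and biotin, imaging from the lumen through the tubular basement membrane.
2. Reduce biotin-phenol stepwise towards 10 µM, holding peroxide and timing constant.
3. Harvest at a dose that consistently puts the biotin maximum on the apical HRP.
4. Repeat the series for slices and for any new compartment.

This range comes from limited fly imaging, so let your kidney images decide.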